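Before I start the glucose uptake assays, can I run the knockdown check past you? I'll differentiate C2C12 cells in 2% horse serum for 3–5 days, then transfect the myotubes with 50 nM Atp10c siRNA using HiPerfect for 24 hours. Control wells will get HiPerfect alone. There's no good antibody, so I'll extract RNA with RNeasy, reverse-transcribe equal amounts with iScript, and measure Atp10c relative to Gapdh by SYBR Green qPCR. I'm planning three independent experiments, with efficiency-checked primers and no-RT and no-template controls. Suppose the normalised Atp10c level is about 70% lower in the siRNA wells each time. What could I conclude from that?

Your control gets HiPerfect without a non-targeting siRNA, so I'm wondering whether introducing any duplex could lower Atp10c. That would require a nonspecific response to cut this particular transcript about threefold relative to Gapdh, three times running. At 50 nM, that is far less likely than the siRNA cutting its intended target, and your primer checks and blanks cover the usual qPCR artefacts.

So you can conclude that the transfection reproducibly knocks down Atp10c mRNA by about 70% at that time point, with protein loss depending on turnover. Go ahead with the uptake assays, including a non-targeting siRNA there, since glucose uptake responds much more readily to general cell stress.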